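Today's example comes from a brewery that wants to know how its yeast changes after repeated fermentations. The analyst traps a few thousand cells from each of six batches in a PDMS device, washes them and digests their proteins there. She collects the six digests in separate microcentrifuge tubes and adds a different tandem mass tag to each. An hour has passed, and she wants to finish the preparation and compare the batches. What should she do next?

The routine answer is hydroxylamine and then formic acid, and that pairing has a weakness in microfluidics. When it happens within PDMS, the channels can turn dark and bubbles can shove the sample out of place. The chemistry behind this is unsettled, and the evidence is qualitative. Still, if she were finishing her reactions on the device, she should use about 50 mM Tris for an hour before adding acid, and inspect a blank device first.

Now ask yourselves where her peptides are. They are sitting in six tubes. The PDMS finished its job at digestion, and it will never meet the quencher or the acid. She can also mix a tube in seconds, so she has no need to wait for slow mixing in a chamber.

She should therefore follow the ordinary protocol. She brings each tube to roughly 0.3% hydroxylamine and waits fifteen minutes, so that leftover tag cannot label another batch's peptides. Then she acidifies, pools and cleans up on C18, and her yeast samples are ready for the mass spectrometer.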